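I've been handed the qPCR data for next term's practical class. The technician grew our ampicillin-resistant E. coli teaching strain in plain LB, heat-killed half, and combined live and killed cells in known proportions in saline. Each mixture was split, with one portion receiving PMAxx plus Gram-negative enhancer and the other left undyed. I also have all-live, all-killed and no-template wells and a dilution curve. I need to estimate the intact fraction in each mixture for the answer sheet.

Plain LB followed by saline means that these cells met no antibiotic during the experiment. Ampicillin resistance is simply a property of the strain.

I would hesitate over the enhancer if they had been incubated with ampicillin. In that case even resistant cells can admit dye and read as dead, and I'd need drug-exposed resistant and susceptible controls to choose the staining conditions. Here the samples consist of untreated and heat-killed cells, exactly what the existing controls represent. I'll use the ordinary calculation.

First I'll check that the no-template wells are negative, the all-live sample barely shifts with dye, and the all-killed sample shifts strongly. Then I'll take ΔCt as each mixture's dyed Ct minus its undyed Ct. The intact fraction is approximately (1 + E)^(−ΔCt), where E is the efficiency from the dilution curve, expressed as a fraction. With perfect doubling, one cycle of delay means about half.

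I'll plot those estimates against the prepared proportions, mark the all-killed value as the floor, and write up the answers. The enhancer can stay in the class protocol.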